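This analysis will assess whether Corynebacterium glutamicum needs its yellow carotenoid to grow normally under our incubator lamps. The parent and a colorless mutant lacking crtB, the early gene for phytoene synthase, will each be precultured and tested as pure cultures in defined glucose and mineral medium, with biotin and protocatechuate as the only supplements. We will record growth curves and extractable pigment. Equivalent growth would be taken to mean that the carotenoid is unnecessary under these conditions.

The two-strain comparison is sufficient. An early deletion can mislead when the surroundings provide an intermediate that the remaining enzymes can finish. These cultures contain no other organism, and the defined medium supplies neither phytoene nor any later intermediate, so no late-step mutant or feeding test is required.

We will estimate growth rates from independent cultures and report their difference with a confidence interval, alongside the pigment measurements. If growth is equivalent, we will conclude that the carotenoid is not needed in this medium under this lighting.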